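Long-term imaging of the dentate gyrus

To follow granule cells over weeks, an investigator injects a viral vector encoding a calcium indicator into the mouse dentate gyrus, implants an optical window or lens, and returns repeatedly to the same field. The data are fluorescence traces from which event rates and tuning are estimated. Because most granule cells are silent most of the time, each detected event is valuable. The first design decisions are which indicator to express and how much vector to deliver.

A hasty experiment that maximizes sensitivity may describe an epileptic hippocampus as a normal one. The slow indicators GCaMP6s and jGCaMP8s, when strongly expressed in granule cells, can induce generalized seizures. These typically concentrate in the sixth to eighth weeks after injection and then wane, so an animal may appear healthy at both ends of the study.

Seizure risk therefore takes priority over sensitivity. The default is GCaMP6f, which detects fewer small events but rarely causes seizures under comparable delivery. The dose should be the lowest that gives usable signals in a dilution pilot, run with the implant for the full experimental duration. No promoter should be presumed safe.

Pilot animals and GFP controls undergo 24–48 hours of EEG, EMG and video weekly, since imaging sessions are too brief to exclude seizures. Affected animals are reported and analyzed separately.

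These recommendations rest on limited evidence and need not apply to other brain regions. Even GCaMP6f requires checking, as some transgenic lines expressing it show epileptiform activity.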